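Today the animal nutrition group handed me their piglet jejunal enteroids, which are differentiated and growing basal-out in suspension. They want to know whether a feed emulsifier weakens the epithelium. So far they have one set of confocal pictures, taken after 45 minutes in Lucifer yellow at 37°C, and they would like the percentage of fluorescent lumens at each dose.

Counting glowing lumens might mean counting the healthy ones. Human jejunal enteroids can accumulate this dye, probably because BCRP pumps it into the sealed interior. Reports conflict, and pigs may differ, so I'll check whether untreated lumens outshine the bath. If they do, my readout becomes retention. I'll load at 100 µM and 37°C to a plateau, add emulsifier, and follow R, lumen over bath intensity, for 90 minutes. An intact enteroid should keep R(t)/R(0) near one, then fade sharply after 30 minutes with EDTA exceeding the medium's divalent cations.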